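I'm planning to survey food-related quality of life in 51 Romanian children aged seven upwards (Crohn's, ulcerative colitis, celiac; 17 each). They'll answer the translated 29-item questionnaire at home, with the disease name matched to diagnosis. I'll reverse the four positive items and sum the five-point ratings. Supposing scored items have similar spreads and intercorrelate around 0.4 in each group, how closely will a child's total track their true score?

Let's start with what summing buys us. With similar item spreads and an average correlation of 0.4 after reversal, reliability is 29 × 0.4 divided by (1 + 28 × 0.4), or 11.6/12.2, which is about 0.95. The correlation between observed and true scores is its square root, about 0.975.

We should ask whether the three versions are comparable, since each names a different disease. Pooling groups with different means could inflate the item correlations, but our 0.4 holds within each group, so that isn't happening here. Having only 17 children per group makes a sample estimate of reliability imprecise, but it doesn't change the value under our supposition.

We are also assuming that item errors are independent and average out. At home, a parent helping a seven-year-old could nudge every answer the same way, while a teenager answers alone. A consistent nudge becomes part of the statistical true score, meaning the child's expected total under those conditions, so it affects what the score represents. A passing influence, such as that day's mood, would instead make our figure optimistic. To pull the correlation below 0.9, though, it would have to supply about 15% of the shared variance, and nothing given establishes an effect that large. We can record who helped and treat our figure as precision at one sitting.

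So we expect a child's total to track their true score closely, with reliability about 0.95 and a correlation of about 0.975 in each group. The standard error of measurement is about 0.22 of the standard deviation of totals. If we take a rough item standard deviation of 1.2, that is about 5 points on the 29 to 145 scale, giving a 95% margin of roughly 10 points either way.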